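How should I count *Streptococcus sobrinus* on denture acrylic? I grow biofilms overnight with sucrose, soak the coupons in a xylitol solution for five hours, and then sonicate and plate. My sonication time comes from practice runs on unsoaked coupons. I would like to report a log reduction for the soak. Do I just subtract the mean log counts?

Colonies grow from whatever particles sonication releases, whether lone cells or whole clumps. In *S. mutans*, xylitol can make biofilms harder to break apart within hours, apparently through a glucan-binding lectin, which could mimic killing. For your species, that is only a possibility to test.

Before subtracting, sonicate soaked and unsoaked coupons for one, two, three and four times your current duration. Photograph at least three fields each and score the share of cell area in clusters bigger than pairs. Use throughout the shortest time that disperses the more stubborn group, checking that unsoaked counts don't fall.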